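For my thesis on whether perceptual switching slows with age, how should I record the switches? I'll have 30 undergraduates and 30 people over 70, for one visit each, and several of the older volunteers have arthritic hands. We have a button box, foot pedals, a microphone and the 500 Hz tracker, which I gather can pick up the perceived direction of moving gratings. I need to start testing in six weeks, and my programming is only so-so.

I'd use the button box for both groups, with one light tap per switch and a hand for each percept, since holding buttons down can hurt. Try it with two arthritic volunteers this week, and get palm-sized accessibility switches if needed.

After practice, run eight one-minute trials, plus two in which the picture really changes. A steady response delay won't alter switch counts, but missed switches will, and those extra trials show whether older people miss more.

For anyone who can't tap comfortably, record spoken reports, and check that your result holds without them. Pedals can be just as awkward as buttons.

I'd choose the tracker only if someone can give you working analysis code. Validating your own could take all six weeks, and glasses, drooping eyelids and weaker pursuit could create a false age difference. Even working code can shrink a real difference by overcounting slow switchers and undercounting fast ones, so check it against slow and fast real reversals in both groups.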